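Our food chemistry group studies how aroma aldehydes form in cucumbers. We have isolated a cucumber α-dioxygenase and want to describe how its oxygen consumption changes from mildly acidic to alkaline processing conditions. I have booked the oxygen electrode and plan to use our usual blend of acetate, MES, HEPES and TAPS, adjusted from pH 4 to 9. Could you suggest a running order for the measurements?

Test the blend first. HEPES reportedly inhibits a plant α-dioxygenase, as do PIPES and MOPS, while MES and TAPS remain unvalidated. An inhibitor present throughout could change both the height and shape of your curve. The evidence is limited, so let the cucumber enzyme decide.

Begin with a baseline in 0.1 M Tris–HCl, pH 7, at 25 °C, containing 2 mM myristic acid and 1% (v/v) Triton X-100. Add each sulfonate buffer at rising concentrations, holding pH and ionic strength steady. Drop any that progressively slows oxygen uptake by more than your replicates vary. Avoid phosphate as a replacement, because it can inhibit too.

Next, collect the profile using acetate alone for pH 4–6 and Tris alone for 7–9, each at 0.1 M. Cross-check pH 9 in 0.1 M glycine–NaOH, and display any mismatch without averaging it. Read the chamber pH at both ends of each run.

Return to the blend only if it reproduces these rates everywhere. Interpret the acidic end cautiously, since less fatty acid dissolves there.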